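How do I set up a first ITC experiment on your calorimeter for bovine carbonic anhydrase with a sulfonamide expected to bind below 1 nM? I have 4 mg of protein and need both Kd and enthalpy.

Plan on a direct titration for enthalpy and a displacement titration for Kd, because a subnanomolar binding curve is too steep to fit directly. I am assuming a cell of about 200 µL, so confirm that when booking. Each 300 µL loading at 20 µM uses about 0.18 mg, leaving plenty for repeats. For a 1.4 mL cell, use 7 µM protein and scale the syringe concentrations accordingly.

Dialyze the protein into 50 mM sodium phosphate, 100 mM NaCl, pH 7.0, without chelators, and measure its concentration by A280. Prepare the ligands in the dialysate, matching pH and any DMSO between cell and syringe. At 25 °C, start with 750 rpm stirring, one discarded 0.4 µL injection and 18 injections of 2 µL, spaced 180 seconds apart.

First, titrate 200 µM of your sulfonamide into 20 µM protein for enthalpy and stoichiometry. Next, titrate fresh protein with about 400 µM of a weak competitor, such as sulfanilamide, to measure its micromolar Kd and enthalpy. Finally, repeat the first experiment with competitor in both cell and syringe at roughly 200 times its Kd. This turns a 0.5 nM Kd into a measurable apparent value near 100 nM. Fit with the competitive model, subtract ligand-into-buffer blanks, and run duplicates.

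The displacement heat is roughly the difference between the two binding enthalpies, so tiny peaks call for a different competitor. If the curve is still a step, add more competitor, and if peaks tail, lengthen the spacing. A stoichiometry far from one usually means a concentration error or inactive protein. Check the ligand stock first, because its error goes straight into the enthalpy.

If displacement proves awkward, keep the direct enthalpy and obtain Kd by SPR or a thermal shift dose series. With picomolar binders, Tm can plateau at 1:1 ligand to protein, possibly because dissociation is slow. Fitting that plateau understates affinity, so anchor the fit on the ligand-free Tm and first saturated point. This remedy is empirical, so repeat at pH 5, where binding is weaker. The two intrinsic Kd values, calculated using the pKa values of the sulfonamide and zinc-bound water, should agree within about twofold.

Report the buffer and pH with your results, since sulfonamide binding is linked to proton transfer and the observed enthalpy depends on both.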